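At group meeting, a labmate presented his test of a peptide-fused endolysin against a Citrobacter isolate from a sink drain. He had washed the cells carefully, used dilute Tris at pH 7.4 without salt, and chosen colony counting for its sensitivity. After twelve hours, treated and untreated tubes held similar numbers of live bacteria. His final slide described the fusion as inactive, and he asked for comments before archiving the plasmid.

A viable count measures what an enzyme does in one particular solution. A fusion can spare cells overnight in Tris at pH 7.4 yet kill within hours at pH 8.0, or kill in HEPES with pH unchanged. The mechanism is unsettled, so he must test directly. Before archiving, he should compare both buffers, at 20 mM, at both pH values, plating neutralized aliquots at 0, 1, 3, 6 and 12 hours. Each needs a matched, surviving control for calculating log10(control CFU/treated CFU). For now, his slide supports only a negative in that buffer.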